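A hurried crystallographer might take every unusual patch of density in a fragment screen for a bound molecule. The software flags departures from the average of many crystals, however, and floppy protein loops depart from it too. False binding events can swamp real ones.

A yeast geneticist might similarly take a few adjacent markers showing only one parent's version as proof that the other was lost. Such short runs can be false, probably from genotyping errors among thousands of markers. In both searches, ordinary cases have many opportunities to look exceptional.

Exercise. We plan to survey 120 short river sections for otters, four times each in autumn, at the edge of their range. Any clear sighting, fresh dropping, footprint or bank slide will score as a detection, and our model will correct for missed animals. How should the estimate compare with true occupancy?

Solution. This design also trusts every hit from a long series of imperfect observations, so errors can only add to the list of occupied sites. Otter-free sections correspond to unbound crystals and unchanged markers. Old droppings or another animal's slide supply the misleading signal. Suspect an overestimate, and a range that looks better established than it is. For illustration, independent errors on 5% of visits would mark about 19% of empty sections as occupied.

Crystallographers can test solvent-only crystals, but we cannot guarantee an empty river section. We can confirm some positives, much as sequencing spores confirms a yeast event.

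Record each sign separately, and class each observation as ambiguous or unambiguous. A clear view of an otter within the section qualifies as certain, whereas a glimpse of a swimming head does not. Give every sign a true and a false detection probability, with the latter zero for certain records, which anchor the fit. Since the error rates for these otter surveys are unknown, refit with all false probabilities at zero. Occupancy should rise noticeably if mistaken signs matter.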